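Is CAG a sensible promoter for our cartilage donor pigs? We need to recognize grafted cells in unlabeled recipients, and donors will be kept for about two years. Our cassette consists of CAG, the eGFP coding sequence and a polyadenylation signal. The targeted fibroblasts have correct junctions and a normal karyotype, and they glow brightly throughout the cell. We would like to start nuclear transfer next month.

Brightness reflects how much reporter a cell holds, and whether that amount matters depends on the protein. With CAG-driven H2B-eGFP, pigs can develop neurodegeneration at three to five months, probably from surplus histone fusion, which is why that reporter is better expressed more modestly from the ACTB locus. Your cassette makes free eGFP with no histone attached, and pigs tolerate that under CAG. Keep your promoter and go ahead with nuclear transfer from the verified cells. Give the founders routine health checks, and confirm fluorescence in their cartilage before grafting.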